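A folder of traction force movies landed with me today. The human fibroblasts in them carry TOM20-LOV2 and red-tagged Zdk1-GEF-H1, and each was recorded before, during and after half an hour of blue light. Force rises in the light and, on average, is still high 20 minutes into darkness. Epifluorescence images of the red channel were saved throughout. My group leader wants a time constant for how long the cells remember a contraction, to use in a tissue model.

The routine move would be to fit a decay to mean force and call its time constant memory, but that assumes GEF-H1 left the cytosol when the light went off. LOV2 does revert in tens of seconds. However, our plain anchor tends to aggregate and can recapture this cargo poorly after perfectly good release. These cells may be pulling because they are still being stimulated.

I need to establish what the input did first.

1. In each cell, I will take the minimum red epifluorescence in a region away from the nucleus and dense mitochondria, and correct it for bleaching.
2. I will compute R = (F_lit − F_end)/(F_lit − F_base), where base is before light, lit is full release and end is after darkness. I want values near one and visible return to mitochondria. I will also look for aggregates.
3. Any fit of cargo decay will have a free plateau and a free rate, because forcing it to baseline assumes the answer.
4. If too few cells recapture, I will request new recordings with moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. About half may still fail, so 20 usable cells means recording at least 40. We will image moxBFP last, since its excitation activates LOV2.
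5. For that repeat, I will pilot about 3 µW near 427 nm for 30 minutes, three decreasing steps over 10 minutes, and 33 minutes of darkness, adjusting power against release on our microscope.
6. I will analyze force relaxation only in cells with confirmed recapture and state how many I excluded. Averaging everything would blend successes and failures into an apparently shared partial recovery.

The evidence on this anchor is qualitative and comes from one cargo in one cell line, so I have no correction factor to apply. If our images show complete recapture, the existing movies will do. Only force that outlasts the return of GEF-H1 can go into the model as possible memory.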